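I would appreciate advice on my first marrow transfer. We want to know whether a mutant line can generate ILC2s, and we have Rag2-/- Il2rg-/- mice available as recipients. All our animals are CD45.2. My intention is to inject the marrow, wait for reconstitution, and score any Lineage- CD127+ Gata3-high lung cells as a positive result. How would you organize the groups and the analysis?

Rag2-/- Il2rg-/- mice can have a few Lineage- CD127+ Gata3-high lung cells without ever receiving marrow. With a shared CD45 allele, your scoring could therefore pass a mutant that makes no ILC2s at all. The supporting evidence is limited and differs among labs, so find out what your own mice contain.

Set up three identically conditioned groups that receive mutant marrow, wild-type marrow, or no cells, and stain them together. Above all, put ST2 and CD25 in the panel, because the immature host cells express neither. After gating Lineage- CD127+ Gata3-high RORγt- events, count those positive for both. The no-cell group should have virtually none, and the wild-type group should have plenty. Compare total numbers alongside percentages, and use B or T cells to confirm that each graft took.

Call the mutant positive when its mature cells clearly exceed background. If it yields only cells lacking the two markers, withhold judgment until you have sorted and genotyped them. Obtaining CD45.1 hosts would let you read origin directly.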